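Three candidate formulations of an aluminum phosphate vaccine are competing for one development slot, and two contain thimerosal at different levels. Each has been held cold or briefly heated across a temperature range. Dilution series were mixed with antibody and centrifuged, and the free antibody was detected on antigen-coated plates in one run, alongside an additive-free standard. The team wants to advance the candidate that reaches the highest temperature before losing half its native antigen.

The ranking depends on the surviving fraction, f, so begin with how f determines optical density. Native antigen removes antibody, and an unstressed formulation at nominal concentration x gives

OD = B + (T − B)/(1 + (x/C)^s),

where T and B are the plateaus, s is the slope and C is the midpoint.

If heating only reduces native antigen, x becomes fx. The shape is preserved and the midpoint becomes C/f. Hence

f = unstressed midpoint/heated midpoint.

This requires both curves to share T, B and s. However, dissolved thimerosal accompanies free antibody onto the plate and can lower T and change s without heating. Damage to the coating or antibody is suspected but unproven. Imposing the additive-free standard's shape forces the midpoint to absorb that mismatch, and dividing by an unheated result need not remove the error.

It follows that each candidate needs its own cold control, with the same thimerosal level. Fit all four parameters to that control, then refit only the midpoint for its heated samples, checking that the shape holds. Interpolate the temperature where f = 0.5, and rank the candidates on that value.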